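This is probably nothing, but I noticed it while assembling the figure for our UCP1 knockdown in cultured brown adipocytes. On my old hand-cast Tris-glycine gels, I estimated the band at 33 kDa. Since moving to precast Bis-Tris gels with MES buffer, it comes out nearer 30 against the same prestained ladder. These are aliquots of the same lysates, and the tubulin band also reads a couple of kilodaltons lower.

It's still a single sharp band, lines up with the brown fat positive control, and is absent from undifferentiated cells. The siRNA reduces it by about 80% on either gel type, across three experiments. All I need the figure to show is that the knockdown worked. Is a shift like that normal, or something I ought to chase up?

That shift is normal, and you don't need to chase it. Prestained markers carry dyes that alter their mobility, so their apparent sizes differ between Tris-glycine and Bis-Tris gels with MES. The proteins themselves can also migrate slightly differently, and together these effects easily account for 3 kDa.

Tubulin moving the same way in the same lysates points to the gel system. Your band also matches brown fat, is absent from undifferentiated cells and falls by about 80% with siRNA, which is much stronger evidence of identity than its apparent size.

For the figure:

1. Show a representative blot from one gel type, ideally with the positive control and undifferentiated lanes included.

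2. Mark the ladder positions and label the band simply as UCP1. Check the ladder's datasheet, since many list separate sizes for Bis-Tris with MES, and using those may remove much of the difference.

3. Plot normalized UCP1 for the three experiments as individual points. The same lysate run on both gel types still counts as one replicate.

Give the gel type and running buffer in the methods, and keep the uncropped scans for submission. Your data show that the knockdown worked.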